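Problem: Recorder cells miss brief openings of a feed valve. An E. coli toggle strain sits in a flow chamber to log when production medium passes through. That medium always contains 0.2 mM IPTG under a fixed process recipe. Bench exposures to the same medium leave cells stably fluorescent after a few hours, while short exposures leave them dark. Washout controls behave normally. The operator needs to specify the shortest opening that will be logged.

Run an ordinary duration series in production medium. Testing one concentration misleads when the goal is the circuit's fastest response and a stronger dose could be used. These cells will only ever meet 0.2 mM, so faster switching at higher doses would not change the specification.

Expose cells for increasing times under chamber conditions, wash twice and regrow for several doublings. Take the shortest exposure that switches the required fraction. Report it as the limit at 0.2 mM, with that fraction and the readout delay. Shorter openings will not be logged reliably.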